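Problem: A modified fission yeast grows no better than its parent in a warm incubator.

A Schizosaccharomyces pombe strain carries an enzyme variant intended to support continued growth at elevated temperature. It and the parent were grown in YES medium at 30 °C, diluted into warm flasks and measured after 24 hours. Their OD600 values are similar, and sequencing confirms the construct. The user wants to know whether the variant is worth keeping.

Possible cause: The comparison may have ended too soon. A growth benefit can be undetectable for a day or two after a temperature increase. One untested explanation is that both strains initially run on components made before the move. Roughly 1/2^n of that material remains per cell after n doublings, so neither ignoring the first few hours nor holding a saturated flask longer removes much.

Remedy: Transfer both strains daily in the heat, and judge them after growth has stabilised.

1. Find a temperature that impairs the parent without stopping it, and maintain it within 0.5 °C.
2. Grow five separate colonies of each strain at 30 °C. Never pool these lineages.
3. Start each at OD600 0.1 in 20 mL of YES, shaking at 200 rpm at the chosen temperature.
4. Read OD600 every 24 hours. Move a volume equal to 0.1 × 20 mL / measured OD600 into a new flask and make it up to 20 mL with fresh medium.
5. Run seven passages, however alike the strains look at first. This step matters most. Plot each passage and extend the series while either strain trends up or down.
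6. Average each lineage over a stable window specified in advance, such as the last three passages. Apply a two-sided Welch's t-test to those means, since repeated readings of a lineage are not independent.

Checks: A credible advantage recurs in consecutive passages and separate lineages. If one lineage suddenly improves, suspect a mutation and repeat with independent transformants. Run a matching series at 30 °C to see whether the effect is specific to heat. Daily density blends lag, rate and yield, so take a late growth curve if you need a rate.

Limits: Evidence for the delay is narrow and comes from budding yeast, so read its length from your own plot. This procedure does not assess heat-shock survival.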